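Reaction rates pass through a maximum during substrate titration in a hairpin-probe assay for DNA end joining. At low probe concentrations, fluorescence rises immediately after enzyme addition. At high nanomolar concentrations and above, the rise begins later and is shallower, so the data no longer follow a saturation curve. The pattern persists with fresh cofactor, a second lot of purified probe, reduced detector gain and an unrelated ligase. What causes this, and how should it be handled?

The likeliest cause is the readout. Above a few hundred nanomolar, depending on the probe, fluorescence can lag while ligation proceeds normally. The mechanism is uncertain, but probes may quench or pair with each other.

To check, ligate an end-labelled, quencher-free version under matching conditions across the range, stop early and run a denaturing gel. Compare product amounts, since the fraction ligated falls with ordinary saturation. Consider substrate inhibition only if gel rates also fall.

If they hold up, fit the Michaelis-Menten equation to about eight concentrations safely below where the lag begins, and report the exclusions. Reaching twice Km gives usable but imprecise estimates. If Km approaches the cutoff, use gel time courses or report apparent kcat/Km from the linear, lag-free range.

To test for self-pairing, run the concentration series on a native gel and look for a growing slower band. Then refold the probe dilute in low-salt, magnesium-free buffer, heating to 95 °C for two minutes and snap-cooling on ice. If rates improve, adopt that refolding step, or redesign with less self-complementarity in the loop and ends.

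If the assay uses separate partner oligos or a coupling enzyme at fixed concentration, check those first. Excess probe can separate partners into incomplete complexes or overwhelm the reporting step, so scale them with it.

Nonproductive ligase binding is another candidate, and predicts that adding unligatable hairpin will slow a low-probe reaction. More enzyme or a salt titration may help. Inner filtering cannot itself create a lag, but a spike of ligated product will reveal any signal loss.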